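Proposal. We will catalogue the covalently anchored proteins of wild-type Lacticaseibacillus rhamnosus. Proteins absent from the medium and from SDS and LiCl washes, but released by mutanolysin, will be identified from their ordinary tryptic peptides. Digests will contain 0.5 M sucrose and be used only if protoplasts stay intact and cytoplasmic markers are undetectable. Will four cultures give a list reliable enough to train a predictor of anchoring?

Review. Most readers will worry about lysis, but your protoplast and marker criteria already deal with that. My concern is that proteins earn their place simply by turning up in the right fraction. A preparation contains whatever its separation steps fail to remove, and all of that tends to be catalogued as native. Vesicles collected from infected cultures are an example: virus particles sediment with them, and viral RNA passes for their cargo.

Your equivalent is protein enmeshed in peptidoglycan, which could outlast the washes and escape once the mesh is cut. The list would then be too long in all four cultures, and the predictor would learn tight binding as though it were anchoring.

These criteria establish wall association, but cannot establish a covalent bond. In enterococci, a protein can satisfy every one with no sortase present. The evidence is limited, so test the possibility in your organism before adding cultures. Pair each replicate with a strain lacking all sortases, including any pilus sortases, and compare every fraction at equal cell equivalents. Label proteins that shift into medium or washes as sortase-dependent, even if some signal stays in the digest. Keep unchanged proteins out of the training set unless you identify their peptidoglycan-linked peptides.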